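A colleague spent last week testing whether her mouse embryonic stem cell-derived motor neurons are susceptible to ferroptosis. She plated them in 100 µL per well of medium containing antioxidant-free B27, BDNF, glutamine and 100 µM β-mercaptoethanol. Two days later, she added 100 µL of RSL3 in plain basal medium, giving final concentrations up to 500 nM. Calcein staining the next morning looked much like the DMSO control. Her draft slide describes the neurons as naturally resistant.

The slide's conclusion is premature, because the wells still held about 50 µM β-mercaptoethanol (BME). That additive can make sensitive neurons survive RSL3. Neither using antioxidant-free B27 nor choosing a drug that acts below cystine uptake rules this out. The effect has not appeared in every lab, so she should test it directly.

I would ask her to plate one differentiation at equal density in two groups. One keeps BME, while the other is rinsed, refed and dosed entirely without it. Provided the DMSO wells tolerate the change, she should compare 24-hour responses across twofold RSL3 steps from 2 µM to under 1 nM.

Each group needs its own vehicle and cell-free wells, with survival calculated as 100 × (treated − blank) / (vehicle − blank). Dividing the EC50 with BME by the EC50 without it gives the protection. If the BME group never drops to half, the top dose supplies a lower bound. Any newly revealed death should be confirmed with 1 µM ferrostatin-1 rescue and BODIPY-C11 oxidation in wells free of calcein and GFP.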